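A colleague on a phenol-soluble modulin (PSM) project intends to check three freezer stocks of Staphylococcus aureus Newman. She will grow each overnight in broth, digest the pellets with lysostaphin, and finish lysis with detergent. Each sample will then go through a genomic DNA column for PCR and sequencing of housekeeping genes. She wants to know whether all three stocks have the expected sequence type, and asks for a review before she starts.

The plan is sound. Lysostaphin digestion deserves a second look when PSM itself is being quantified. With overnight Newman cultures, digestion followed by 2% CHAPS leaves less PSM in the cleared extract than a wash of intact cells recovers, so surface PSM should be measured by washing.

Her samples, however, are going onto a DNA column. The missing peptide may be adsorbed to cell material or may be degraded, and neither possibility would change a gene sequence. She needs to open a tough cell wall, which lysostaphin does well. The work should run as follows.

1. Streak each stock, and grow a single colony overnight in broth.
2. Pellet about 1 ml, or less if needed to stay within the column's stated cell capacity.
3. Resuspend the cells in the kit's buffer for enzymatic lysis. Add lysostaphin to about 100 µg/ml and incubate at 37°C for 30 to 60 minutes, until the suspension loses its cloudiness.
4. Add proteinase K and the detergent or binding buffer, and heat as the kit directs. Include RNase A if the concentration will be read by absorbance.
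5. Add ethanol as specified, load the column, rinse it with the supplied buffers, and spin it dry.
6. Elute the DNA, measure its concentration, and inspect a little on an agarose gel.
7. Amplify the typing loci alongside a control without template. Sequence the products and compare the alleles with the Newman reference.

There is no reason to add a guanidine wash of intact cells or a peptide recovery test, because neither says anything about the quality of her DNA. She should go ahead with the lysostaphin digestion as planned.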